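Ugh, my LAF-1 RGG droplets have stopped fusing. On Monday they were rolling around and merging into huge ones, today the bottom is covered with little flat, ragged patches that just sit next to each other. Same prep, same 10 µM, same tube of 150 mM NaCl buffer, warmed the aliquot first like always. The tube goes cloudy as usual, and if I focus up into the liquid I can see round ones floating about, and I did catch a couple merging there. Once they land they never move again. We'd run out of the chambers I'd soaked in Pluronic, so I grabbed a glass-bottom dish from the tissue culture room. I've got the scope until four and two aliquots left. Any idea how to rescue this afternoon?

It's almost certainly the dish. Your droplets still fuse in suspension, so the protein is fine, but they wet and stick to glass that hasn't been passivated.

Cover the glass of a fresh dish or chamber with 1 to 2% Pluronic F-127, or your usual solution, and leave it for 30 to 60 minutes. Coat a spare too, and check the packet, since tissue culture dishes sometimes come with polylysine or collagen and you want plain glass, ideally your usual type. Rinse several times with your 150 mM NaCl buffer and keep the surface wet.

Test it with anything left in today's tube, rewarmed until clear, before opening another aliquot. Within five to ten minutes, landed droplets should still be round and merging. If so, use one aliquot and keep the last in reserve.

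If there's no Pluronic or they still stick, try BSA at about 10 mg/mL for 20 to 30 minutes, then rinse. Start that dish now as well, so you only wait once. Should both fail, film fusions 10 to 20 µm above the glass just after the sample clouds, when collisions are most frequent. You can do that while the dishes soak, and put the next batch of chambers into Pluronic before you leave.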